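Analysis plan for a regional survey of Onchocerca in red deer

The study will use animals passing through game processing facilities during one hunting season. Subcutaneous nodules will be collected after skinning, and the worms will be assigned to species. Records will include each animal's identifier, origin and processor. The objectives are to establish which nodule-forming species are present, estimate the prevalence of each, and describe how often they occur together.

Conclusions about species composition will rest only on deer examined on both hide and carcass. O. jakutensis nodules are removed with the hide, but O. flexuosa nodules tend to be retained in the fascia of the back muscles. Analysing hides alone would understate both O. flexuosa and mixed infections, however many worms were sequenced.

1. Animals will be enrolled irrespective of visible nodules. Hides and carcasses will receive matching tags and be inspected before trimming.

2. Examiners will search the inner hide, emphasizing the lower back and thighs, followed by the carcass fascia between the shoulder blades and sacrum and on the thighs.

3. Every nodule will be logged by surface and body region. An unavailable surface will be coded as unexamined and will never count as negative.

4. Worms from both surfaces will be identified by morphology together with nd5 or cox1 sequencing, since position alone is unreliable.

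5. Species will be tabulated against surface for each processor. The evidence for their separation is thin, and skinning technique may affect it.

6. Each species' prevalence will be the number positive divided by the number examined in the appropriate tissue, with a 95% confidence interval. O. jakutensis requires the hide, O. flexuosa requires the carcass, and mixed infection requires both.

7. If a species is undetected in n suitably examined deer, its upper 95% prevalence limit will be approximately 3/(n × s), where s is the probability of detecting an infected animal. The assumed s will be stated. No limit will be calculated for O. flexuosa from hides, where s is unknown and possibly close to zero.

8. Facilities supplying only hides will contribute the proportion with confirmed O. jakutensis. Their reports will state that O. flexuosa was not adequately sampled and could still be common, and will recommend carcass inspection before any claim of dominance.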